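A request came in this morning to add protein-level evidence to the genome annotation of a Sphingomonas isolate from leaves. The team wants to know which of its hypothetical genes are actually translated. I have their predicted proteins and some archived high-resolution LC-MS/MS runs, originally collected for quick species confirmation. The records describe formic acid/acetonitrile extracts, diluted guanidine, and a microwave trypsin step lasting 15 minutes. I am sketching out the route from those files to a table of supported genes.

These spectra come from proteins that met trypsin only briefly, while hot and in a denaturant. Many sites can survive that treatment, leaving long, heavily miscleaved peptides as the bulk of the sample. If I accept the default of two missed cleavages, I could label a gene unsupported while its spectra sit unmatched in the file. Looking through accepted matches would never alert me.

So I need the masses of all the precursors that were fragmented, from M = z × (m/z − 1.0073). If something like half exceed 3,000 Da, I have good reason to suspect partial digestion. My opening search will permit five missed cleavages and about 6,000 Da, with enough length and charge range to match. Holding FDR at 1%, I will step the limit from two through five, and onward if necessary, then take the first value near the plateau. I will check the gained peptides for extra internal sites and clear separation from decoys before mapping them to genes.

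I expect peptide numbers to double or triple, but that rule of thumb is narrowly based, and I cannot promise the same increase in supported genes.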